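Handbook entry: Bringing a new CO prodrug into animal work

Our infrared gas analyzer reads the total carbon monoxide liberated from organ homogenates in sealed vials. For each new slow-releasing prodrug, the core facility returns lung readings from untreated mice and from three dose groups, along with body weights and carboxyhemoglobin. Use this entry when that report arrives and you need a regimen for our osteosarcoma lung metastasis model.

1. Keep doses whose lung readings are flat. Like a chromatograph, our analyzer counts the lung's own large CO pool, whose variation between mice can conceal an effective dose. Better instrument precision cannot remove that variation.
2. Exclude poorly tolerated doses. Treat carboxyhemoglobin as a safety check, because it says little about benefit.
3. Treat about six tumor-bearing mice per group for two to four weeks, pairing each dose with its CO-depleted product. This comparison decides the regimen because it isolates the response to CO.
4. Test schedules side by side at the same weekly total, so that timing is separated from amount.
5. Image weekly. Regress log signal on day, treatment and their interaction with generalized estimating equations, clustering by mouse because repeated images are correlated.
6. Apply a rule agreed in advance: take the lowest tolerated dose with a worthwhile interaction coefficient whose 95% interval is wholly negative.
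7. Check histology and a downstream marker, since imaging is indirect. Lung CO stays descriptive until we show that it follows response.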